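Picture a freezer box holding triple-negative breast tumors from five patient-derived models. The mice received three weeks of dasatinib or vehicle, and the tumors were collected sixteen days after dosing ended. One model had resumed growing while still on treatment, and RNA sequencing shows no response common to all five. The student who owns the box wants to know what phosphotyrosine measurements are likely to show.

She should predict a decrease. The short plasma half-life suggests recovery, but weeks of dasatinib can leave Src family kinases, their substrates and other targets less phosphorylated for one to three weeks. Neither regrowth nor an unremarkable transcriptome excludes this.

Have her profile those tumors, normalize to the immunoprecipitation supernatant, and calculate log2(treated / mean vehicle) within each model, looking for target sites that fall together. The evidence for persistence is narrow and its cause is unknown, so she must measure how large it is in her own models.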